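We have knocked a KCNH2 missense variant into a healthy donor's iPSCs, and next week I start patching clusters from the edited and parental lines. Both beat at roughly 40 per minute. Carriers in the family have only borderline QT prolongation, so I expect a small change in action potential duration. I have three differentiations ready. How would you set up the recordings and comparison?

Most people would overdrive both lines and compare paced APD90 alone. That can miss your effect. A variant may leave cells more depolarised late in diastole, and stimulation probably starts the beat before that difference appears.

Declare spontaneous and paced APD90 as endpoints now, each with a threshold of 0.025. Begin every recording with 1–2 minutes free of holding current. Then give 3 ms pulses at 1.2–1.3 times threshold for about a minute at 1 Hz. Try 0.8 Hz if it controls both lines. Keep 2–4 Hz secondary and report capture, because long-APD clusters drop out there.

Average at least ten consecutive steady beats per condition. Give the spontaneous ones a full analysis, including take-off potential, upstroke velocity and APD20. Should only spontaneous APD90 lengthen, see whether the edited clusters beat more slowly, and match cycle lengths if so.

A slower upstroke, longer APD20 and a take-off shift that vanishes with pacing would favour a diastolic cause. That explanation rests on little evidence, so test it by measuring hERG deactivation.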